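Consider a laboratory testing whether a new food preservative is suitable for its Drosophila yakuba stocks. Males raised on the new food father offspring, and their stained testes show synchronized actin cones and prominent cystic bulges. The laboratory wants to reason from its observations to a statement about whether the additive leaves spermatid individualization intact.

Examine mature cysts by electron microscopy, scoring membrane enclosure and cytoplasm removal separately against untreated controls.

To see why, let a fraction f of cysts fail. The remaining 1 − f supply sperm, so fertility can persist. Failed cysts can also carry synchronized cones and prominent bulges. All three observations therefore fit both f = 0 and f near one half, although how often such masking occurs is unknown.

Estimating f requires seeing the outcome and dividing defective mature cysts by all mature cysts scored per male. Because enclosed spermatids can retain cytoplasm, each outcome needs its own fraction.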